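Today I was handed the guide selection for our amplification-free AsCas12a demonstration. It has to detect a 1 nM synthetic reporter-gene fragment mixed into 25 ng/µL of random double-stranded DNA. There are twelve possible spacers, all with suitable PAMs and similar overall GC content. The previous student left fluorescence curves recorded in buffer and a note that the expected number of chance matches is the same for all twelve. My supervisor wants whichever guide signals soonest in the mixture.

A curve in this mixture arises from a search: Cas12a samples PAMs, stalls where the neighboring bases match its seed, and only starts cutting reporter after reaching the real target. Lost time reflects the number of stalls and their length. Equal match counts therefore still allow severalfold differences in slowdown, and the buffer winner may lose.

My first task is to tabulate purine, GC and uracil fractions for guide positions one to eight, counting from the PAM. Overall GC tells me too little. I'll shortlist seeds with at least five purines, preferring the GC-poor ones, as these generally resist background best. Pyrimidine-heavy seeds drop out, starting with those rich in uracil, which generally fare worst.

The rule has exceptions and a small evidence base, so I'll measure the shortlist in triplicate, with and without the random DNA. After subtracting no-target wells, I'll read off the time to half plateau. Dividing the half-time with background by the half-time without gives r, my measure of robustness. My supervisor gets the guide with the shortest half-time in the mixture.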